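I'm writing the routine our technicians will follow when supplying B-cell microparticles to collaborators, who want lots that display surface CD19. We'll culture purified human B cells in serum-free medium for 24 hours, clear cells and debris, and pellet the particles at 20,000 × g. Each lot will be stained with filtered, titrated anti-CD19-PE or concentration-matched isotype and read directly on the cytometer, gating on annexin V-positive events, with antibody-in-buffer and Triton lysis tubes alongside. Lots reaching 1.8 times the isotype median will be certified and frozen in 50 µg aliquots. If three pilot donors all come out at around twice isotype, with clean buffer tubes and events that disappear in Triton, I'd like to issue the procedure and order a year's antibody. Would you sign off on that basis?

Your controls deal with several ways this could be false. Filtering and clean buffer tubes argue against antibody aggregates, and loss in Triton supports the events being membrane particles. Annexin gating selects a subset, but that is acceptable if the certificate says so. Unbound PE can raise the background in an unwashed sample, though matched concentrations should make that broadly similar in both tubes.

What I can't get past is that the isotype is a different antibody preparation. Matching its concentration doesn't match its PE labelling or its tendency to stick to membranes, and particles from cells kept without serum for a day may include sticky apoptotic material. On a bright cell that might hardly matter, but a small particle carries few CD19 molecules, and your whole signal is only twice background. An anti-CD19 reagent that was somewhat stickier or brighter could give that ratio without binding CD19. Its buffer tube would be clean, because there are no membranes to stick to, and its events would vanish in Triton. Three donors would also agree, since they share the same two reagents.

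B-cell particles may very well carry CD19, so I'm not predicting that the signal is false. The pilot just gives the same answer either way, and a cutoff of 1.8 risks certifying a property of the antibodies. What would distinguish the possibilities is the same anti-CD19 reagent on comparable particles lacking the antigen. A CD19 knockout B-cell line would be closest, while well-purified T cells from your donors are a practical substitute.

So I wouldn't sign off or order the year's supply yet, and I'm confident about that. First run CD19-negative particles, prepared by your procedure, beside the B-cell lots at matched particle counts with both antibodies. If they sit near isotype while your lots stay near twice it, issue the procedure with the cutoff set against that negative preparation and place the order. If they also approach twice isotype, this assay cannot certify surface CD19.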